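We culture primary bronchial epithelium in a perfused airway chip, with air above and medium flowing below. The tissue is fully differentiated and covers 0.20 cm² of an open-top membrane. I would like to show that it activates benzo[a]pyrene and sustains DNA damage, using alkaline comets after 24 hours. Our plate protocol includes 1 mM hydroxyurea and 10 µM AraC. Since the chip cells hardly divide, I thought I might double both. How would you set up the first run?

I would go the other way and perfuse 0.25 mM hydroxyurea with 2.5 µM AraC. Slow division is no reason to add more. Once bronchial cells differentiate under air, even your plate concentrations increase breaks in solvent controls, obscuring the repair intermediates you want to trap.

Make your usual mixture and dilute it to one half, one quarter and one eighth. Run all four strengths plus inhibitor-free medium for the whole 24 hours, assigning solvent and benzo[a]pyrene chips to each.

Clear the mucus, then apply 15 µL of 7.5 µg/mL benzo[a]pyrene in buffered saline containing 0.5% DMSO. On your membrane that is about 0.56 µg/cm², close to the dose where quarter-strength inhibitors should reveal damage.

Recover the cells promptly and compare median tail DNA between chips. You want an evident increase over solvent, no toxicity from the inhibitors alone, and a background that does not exceed 20–30%. Measure CYP1A1 induction to support metabolic competence.

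The quarter-strength figure rests on a small amount of insert work. Flow could shift it, so keep the full dilution series.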